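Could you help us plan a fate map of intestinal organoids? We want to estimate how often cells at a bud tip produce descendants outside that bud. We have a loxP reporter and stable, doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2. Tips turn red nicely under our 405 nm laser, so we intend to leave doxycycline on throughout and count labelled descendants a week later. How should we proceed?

Switch to Cre-PhoCl-ERT2-linker-ERT2, and induce it only briefly. Use full-length Cre with an unblocked N-terminus and about seven glycine and serine residues between the ERT2 copies. Both anchors then depart after one cleavage. Your present fusion requires two, and red tips can appear without any heritable label. It might work under some conditions, as comparisons are few, but only reporter switching would show that.

1. Verify that both ERT2 repeats are present after integration, especially if you use lentivirus.
2. Titrate a 24-hour doxycycline treatment from around 50 nM, then remove it. Continuous induction encourages stray labels outside the bud, which you would misread as emigrating descendants.
3. Illuminate straight after washout, starting at 0.5 mW/mm² with three 30-second exposures spaced four hours apart.
4. Score switching after five to six days, alongside untreated, laser-only and doxycycline-only organoids. Select the dose with the best light-to-dark ratio, after subtracting untreated background, that still labels enough tips.
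5. Then map descendants, keeping induced, unlit organoids to show how often outside labels arise anyway.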